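Brightfield image analysis is meant to measure how much biofilm bacteria build. Yet when viruses burst cells in a culture, even mutants unable to make biofilm matrix can form large dark clumps. The software scores these as biofilm, hiding the defect.

Likewise, round holes in bone grafts are readily scored as fat cells, although they can lack fat entirely and are then probably leftover implant gel. In both cases, appearance has been accepted as proof of composition.

**Exercise**

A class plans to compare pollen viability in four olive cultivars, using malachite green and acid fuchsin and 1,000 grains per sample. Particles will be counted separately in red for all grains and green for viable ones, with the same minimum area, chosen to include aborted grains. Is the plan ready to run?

**Solution**

Nothing establishes that each counted particle is a grain, so similar objects could swell the count, as clumps and holes do. In some grapevines, small fuchsin-positive blobs, probably expelled cytoplasm, show in green alone and inflate viability. Whether olive has them needs checking, since they could create false cultivar differences.

First inspect raw images of every cultivar, and measure grains and any blobs. Whereas the bacterial clumps need an upper size limit, blobs need a lower one, in green only. Set it just below the smallest viable grain, leaving red low enough for aborted grains. Automatic and manual percentages should then agree within each cultivar. If blobs and viable grains overlap in size, count by hand.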